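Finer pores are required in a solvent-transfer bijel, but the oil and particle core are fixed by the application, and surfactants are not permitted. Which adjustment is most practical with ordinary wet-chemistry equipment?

In general, raise the particle loading first. Coarsening stops when particles jam the interface, so pore size falls roughly in inverse proportion to loading, provided that they are well dispersed and wet both liquids about equally.

Concentrate the stock by centrifugation or gentle evaporation without drying it, measure its solids content, and try 1, 1.5 and 2 times the present loading. Count the stock's solvent in the recipe so that the liquid composition stays constant. Compare cross-sections at the same depth, since pores often vary from surface to centre.

For alkylsilica grafted with acid, check pH before loading, as water washing can leave it near 3. Bring the aqueous dispersion to pH 7 to 8 with 0.1 M NaOH before transferring it to alcohol. This ionises silanols and can refine pores severalfold with little change in contact angle. It may not hold for every liquid system, so compare with an unadjusted portion.

If the pores stop shrinking or the precursor becomes too viscous, try these in order:

1. Tune the wetting. For silica, screen a few levels of silane coverage against the last aqueous pH, since the best values depend on each other. This becomes the first choice if you see droplets or particles left in one phase, because extra particles will then do little.

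2. Speed up solvent removal. Halve the fibre diameter or film thickness and use a fresh bath, which helps most when the centre is coarser than the edge.

3. Adjust the precursor. Keep it near the critical composition and only just inside the single-phase region, so that demixing begins promptly.

Sonicate and briefly spin out aggregates before measuring solids, because clumps add viscosity while stabilising very little interface.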